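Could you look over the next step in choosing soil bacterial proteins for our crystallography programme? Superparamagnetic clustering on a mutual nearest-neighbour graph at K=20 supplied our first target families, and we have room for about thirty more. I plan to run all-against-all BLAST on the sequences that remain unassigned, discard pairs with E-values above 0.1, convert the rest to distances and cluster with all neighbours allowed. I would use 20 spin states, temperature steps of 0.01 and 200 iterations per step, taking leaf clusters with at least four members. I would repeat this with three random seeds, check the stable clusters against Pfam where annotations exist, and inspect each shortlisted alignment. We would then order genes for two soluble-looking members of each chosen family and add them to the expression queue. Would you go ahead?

Allowing all neighbours is a sensible way to recover families that the mutual K=20 rule left disconnected. That rule also restrained hubs, so dropping it could let multidomain or low-complexity proteins bridge unrelated groups, and an E-value cutoff of 0.1 will admit some chance matches. I doubt either will spoil the shortlist. Weak, isolated links tend to break as the temperature rises, you are taking leaves, and your alignment inspection should catch members that share only a fragment.

The extra edges will also shift the temperatures at which clusters separate, but you are scanning temperature anyway. Twenty spin states does not limit you to twenty families, and if 200 iterations gives noisy assignments, the three seeds should disagree.

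The step with a less obvious consequence is restricting the input to unassigned sequences. It shrinks the problem, but it also removes the evidence that a sequence is related to a family you already chose. A mutual neighbour rule tends to shed the divergent members of large families, because the core members fill their twenty places with one another. Those outliers could now cluster together, stay stable across seeds and align beautifully, while being a branch of an existing target. Taking leaves could similarly split one new family into two apparent choices. Pfam will reveal this where annotations exist, but the unannotated families would pass every check. I cannot tell how common this will be, though each case would cost two genes and a place in the programme.

I would go ahead with your settings and add one step before ordering. Build a profile from each shortlisted alignment and search it against the first-round families and the other shortlisted clusters. Where there is a convincing match over most of the length, treat the two as one family and give the spare place to the next candidate.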